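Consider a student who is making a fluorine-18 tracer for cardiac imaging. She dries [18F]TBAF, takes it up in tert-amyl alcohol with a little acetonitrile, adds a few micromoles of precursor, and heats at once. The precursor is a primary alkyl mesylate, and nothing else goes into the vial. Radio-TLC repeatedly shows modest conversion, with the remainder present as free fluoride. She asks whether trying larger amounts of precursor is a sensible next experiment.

Yes, it is. You would hesitate if she were labeling an aryl boronate with copper in butanol and dimethylacetamide. There, omitting a five-minute, room-temperature stir of fluoride with copper before adding boronate can exaggerate how much precursor is needed. But her mesylate reacts by direct nucleophilic substitution. Her vial contains no copper, so there is no such step to miss. She should run an ordinary loading series in replicate, hold base, volume, temperature and time constant, and take the smallest amount that reaches her target.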